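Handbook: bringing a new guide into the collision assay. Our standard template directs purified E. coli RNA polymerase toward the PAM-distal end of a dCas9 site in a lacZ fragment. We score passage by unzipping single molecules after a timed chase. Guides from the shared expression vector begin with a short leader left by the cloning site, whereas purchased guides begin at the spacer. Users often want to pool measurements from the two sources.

The leader sits at the 5′ end, exactly where this polymerase starts displacing the guide. If unpaired, it should weaken the block, probably by helping the hybrid peel.

1. Check whether the leader can pair with either DNA strand, since pairing determines its effect. Equal occupancy does not imply equal resistance to eviction.

2. Remove unpaired leaders before collecting data for pooling, and keep existing datasets separate. Otherwise the source of the guide will bias read-through.

3. For a stronger block, substitute an inverted repeat of six or seven nucleotides that pairs with the displaced strand. This bridges the bubble and should remove the PAM-distal force dip from most traces.

4. Test plain, leader-bearing and bridging versions together. The evidence on tails is slim, so our leader's effect needs measuring. Allow about 100 collisions each for a twenty-point difference, using several chambers.

5. Fix chase time and GreB, because either can shift passage independently of the guide.

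6. Correct for empty sites and spontaneous protein loss, measured for each guide, because both mimic read-through.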